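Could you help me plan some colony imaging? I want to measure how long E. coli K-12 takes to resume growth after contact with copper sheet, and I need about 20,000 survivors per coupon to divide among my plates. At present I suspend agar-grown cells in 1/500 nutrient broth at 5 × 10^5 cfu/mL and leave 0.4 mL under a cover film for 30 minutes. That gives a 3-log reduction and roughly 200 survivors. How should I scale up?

Raise the density to 5 × 10^7 cfu/mL, keeping agar growth and your contact time. Growing the extra cells in broth would make them harder to kill.

Survivors equal density × volume × 10^(−R), so a log reduction R of 3 predicts your 20,000. Copper-binding arithmetic suggests that crowded cells protect themselves, but on the metal R can hold roughly steady from 10^5 to 10^9 cfu/mL.

Findings differ between labs, so before imaging, check R at your old, new and an intermediate density side by side, using three independent cultures and inert controls.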